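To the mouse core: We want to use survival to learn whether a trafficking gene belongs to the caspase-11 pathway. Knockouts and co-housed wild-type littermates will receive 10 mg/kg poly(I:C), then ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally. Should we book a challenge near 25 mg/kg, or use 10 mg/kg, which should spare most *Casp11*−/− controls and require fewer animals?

Differences in background and gut flora usually top the list with a new knockout, but your co-housed littermates cover those.

The choice turns on your wish to assign a gene to one pathway from an outcome that more than one pathway feeds. If two processes are each essential to that outcome, losing either gives the same protection. A control showing that one is essential says nothing about the other.

Here the other is TLR4 signalling. Poly(I:C) induces caspase-11 without TLR4, yet death after moderate LPS can still require both. If your gene only helps TLR4 reach the cell surface, its knockout could survive 10 mg/kg just as the *Casp11*−/− controls do, and you would place it in the wrong pathway.

Please book the higher challenge, since priming alone does not make lethality independent of TLR4. We would first pilot doses around 25 mg/kg with your LPS lot in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, because that figure rests on one colony. We will take the lowest dose at which *Tlr4*−/− mice reliably reach humane endpoints, provided that *Casp11*−/− mice keep an advantage. Observation must extend beyond 48 hours, as loss of TLR4 can delay death into the second day, and a delay in your line would be equally ambiguous. Expect only about a quarter of the *Casp11*−/− mice to survive, and let us size the groups for that modest difference without reducing the dose.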